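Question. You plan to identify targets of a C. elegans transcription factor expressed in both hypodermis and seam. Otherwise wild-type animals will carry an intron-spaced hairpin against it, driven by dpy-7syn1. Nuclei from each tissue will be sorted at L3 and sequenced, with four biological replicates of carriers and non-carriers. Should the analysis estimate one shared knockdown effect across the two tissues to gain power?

Model answer. Pooling treats the place where an intervention originates and the place beside it as equally treated. Proximity and an available transport route don't establish that. Whenever unaffected samples are labelled as treated, the average effect shrinks towards zero.

Only the hypodermis transcribes this hairpin. If the seam is spared, a shared estimate will weaken true hypodermal responses, while unchanged seam genes may be misread as independent of the factor.

Such sparing can happen with systemic RNAi intact. A dpy-7 hairpin, apparently using dpy-7syn1, can strongly reduce hypodermal GFP and leave seam GFP looking normal. The cause is unknown, the support is qualitative, and other groups find spread from other tissues.

Therefore fit the tissues separately, expecting knockdown in the hypodermis. The driver is well chosen, because native dpy-7 has some activity in dividing seam cells. Before sequencing, test a GFP hairpin against both tissues' reporters at L3, using exposures fixed on non-carriers. Then examine the factor's own expression in each tissue, and count the seam as treated only if depletion is demonstrated there.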